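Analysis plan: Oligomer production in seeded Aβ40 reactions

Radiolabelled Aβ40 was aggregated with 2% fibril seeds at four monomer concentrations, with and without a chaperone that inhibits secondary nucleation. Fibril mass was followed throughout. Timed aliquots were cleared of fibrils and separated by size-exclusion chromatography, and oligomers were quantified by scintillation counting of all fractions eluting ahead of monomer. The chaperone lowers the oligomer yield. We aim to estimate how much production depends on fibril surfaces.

We will interpret the lower yield as reduced secondary nucleation and estimate its size with a standard kinetic fit. That reading becomes unsafe when oligomers are detected through an activity, such as membrane permeabilisation, because an inhibitor can silence particles that are still present. Here, scintillation counting registers oligomeric peptide whether it is active, inactive or carrying chaperone. Controls for masked activity are therefore unnecessary.

1. We will convert counts to oligomer concentration, O, in monomer equivalents.
2. We will obtain free monomer, m, and fibril mass, M, from the fibril curves.
3. We will compare treated and untreated reactions at their own half-times, so that delay is not mistaken for lower yield.
4. We will fit all concentrations globally to dO/dt = k₁m^p + k₂m^q·M − k₃O. The terms describe primary production, secondary production and loss, and p and q are reaction orders. The chaperone will be allowed to change k₂.
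5. After inspecting residuals, we will report the change in k₂ and the secondary share of production, with confidence intervals.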